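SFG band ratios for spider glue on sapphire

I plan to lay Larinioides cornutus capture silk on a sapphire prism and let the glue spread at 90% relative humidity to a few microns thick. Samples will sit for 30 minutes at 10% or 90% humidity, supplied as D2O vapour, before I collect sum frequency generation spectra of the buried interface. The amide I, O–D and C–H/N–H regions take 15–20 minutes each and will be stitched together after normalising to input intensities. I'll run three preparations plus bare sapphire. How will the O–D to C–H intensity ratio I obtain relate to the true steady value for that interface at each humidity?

Let's follow a water molecule from the vapour to the sapphire. It must enter the glue, cross a few microns and exchange with the hydrogens already there. Because we record the bands one after another, any change still under way after 30 minutes would get built into their ratio.

The crossing time is roughly thickness squared divided by diffusivity. At 90% humidity, the glue is a soft, hydrated material. Taking 3 µm and a rough diffusivity of 10⁻⁸ to 10⁻⁷ cm²/s, we get about one to ten seconds. Water and accessible hydroxyl groups exchange rapidly, and the tiny amount of glue is easily outweighed by a continuing D2O supply. We should be settled well before scanning.

At 10%, our molecule meets a stiffer film, so could drying trap the earlier state? Much of the original water leaves while the glue is still mobile, and its small hygroscopic compounds help to plasticise it. Even at a rough diffusivity of 10⁻¹⁰ cm²/s, crossing takes about 15 minutes, and the slowest diffusive relaxation takes about six. We would need transport several times slower still, or much thicker patches, for a substantial lag. The margin is smaller here, but a thin, spread film is favourable.

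We might also worry about protected backbone amides, which can keep exchanging for hours. They mainly affect N–H and N–D intensity, while carbon-bound hydrogens do not exchange. Provided we separate those neighbouring contributions when fitting, this should be a small effect on our ratio.

We should therefore obtain an O–D to C–H ratio close to the steady value at both humidities, with no major distortion from sequential acquisition. Repeating the O–D scan at the end of a 10% run would check the tighter case, where any unfinished exchange would appear as a rising signal. The ratio describes ordered groups at the interface, so we should not read it directly as water content.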